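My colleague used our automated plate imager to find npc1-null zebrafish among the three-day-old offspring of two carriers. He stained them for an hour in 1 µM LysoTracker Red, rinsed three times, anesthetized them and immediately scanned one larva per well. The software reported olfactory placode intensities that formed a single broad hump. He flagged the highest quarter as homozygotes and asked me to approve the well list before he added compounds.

Give the larvae two hours in dye-free egg water before scanning them. At this age the useful difference is how long the placodes hold the stain. All genotypes start out bright, with mutants only slightly ahead, which explains the single hump. Siblings then fade while mutants stay lit for several hours. A precise camera cannot separate groups whose true intensities overlap, and taking the top quarter guarantees the expected fraction whatever the genotypes. Any siblings on his list could later pass for drug responders.

I would repeat the run with fresh larvae and include known wild types. After the rinses, keep them dark at 28.5°C for the wait, and anesthetize only for imaging. Stagger the plates so each gets the same interval. If the controls still glow, replace the water and wait longer. Then flag wells with placodes clearly brighter than the controls, and see whether about a quarter qualify.

The interval is not well established across setups, so he should genotype samples on both sides of his cutoff, along with any apparent rescues.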